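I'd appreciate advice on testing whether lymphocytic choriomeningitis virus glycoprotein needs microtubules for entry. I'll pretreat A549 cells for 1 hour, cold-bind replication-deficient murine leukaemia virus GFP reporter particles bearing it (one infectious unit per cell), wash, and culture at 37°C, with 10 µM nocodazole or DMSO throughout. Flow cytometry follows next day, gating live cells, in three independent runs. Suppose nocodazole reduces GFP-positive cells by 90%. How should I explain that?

Let's follow a particle all the way to a green cell. It binds in the cold, and we wash away whatever hasn't attached. On warming, it is internalised and carried to an acidic late endosome, where the glycoprotein triggers fusion. Nocodazole could strand it along that route, which is the effect we want to measure.

But fusion gives us no GFP yet. The released core must reverse-transcribe its RNA, reach the chromosomes, integrate and be expressed. Losing microtubules might slow its movement through the cytoplasm, but there is a larger obstacle. Murine leukaemia virus needs nuclear envelope breakdown at mitosis to reach chromatin, and it integrates as the cell exits mitosis. With 10 µM nocodazole present throughout, our A549 cells cannot build a spindle. Those that reach mitosis arrest there, with transcription largely shut down, while the rest keep the core outside the nucleus. Some may slip out of arrest, but probably too few and too late to restore the signal. This alone could readily cost us 90%, even with perfectly normal entry.

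Then we harvest. Rounded mitotic cells are easily discarded with the medium, which would further skew the sample. Live gating doesn't rescue us, because arrested cells can still exclude a viability dye.

So we should explain the result as reduced transduction, most likely dominated by the cell-cycle block, and leave the microtubule requirement for entry undecided. We can expect a similar fall if we add nocodazole only after entry is complete, or use the same core with an unrelated envelope. To test entry itself, we should measure fusion within a few hours, for example with glycoprotein-bearing lentiviral particles carrying β-lactamase–Vpr. A control envelope that fuses at the cell surface would then show whether any inhibition is specific to the LCMV route.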